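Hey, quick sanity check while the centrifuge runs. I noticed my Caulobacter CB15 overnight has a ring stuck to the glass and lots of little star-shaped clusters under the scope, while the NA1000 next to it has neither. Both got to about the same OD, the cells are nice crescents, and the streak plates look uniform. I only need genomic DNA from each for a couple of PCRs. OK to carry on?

Yes, carry on. That's just how those two strains should look. CB15 makes holdfast, the adhesive at the stalk tip, so it sticks to glass and forms star-shaped rosettes. NA1000 is its lab-adapted derivative and has a frameshift in the holdfast gene hfsA, so it does neither. With normal crescents and uniform streaks, nothing here suggests contamination.

About 1 mL of each overnight is plenty for a standard Gram-negative genomic prep, and there's no need to scrape off the ring. Caulobacter pellets can be loose, especially CB15, so pipette off the supernatant rather than pouring, and spin for a few more minutes if it looks fluffy. Resuspend thoroughly before adding lysis buffer so the clumps lyse evenly.

For the PCRs, use about 10 ng of DNA per reaction. The genome is about 67% GC, so include 3 to 5% DMSO or your polymerase's GC enhancer.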